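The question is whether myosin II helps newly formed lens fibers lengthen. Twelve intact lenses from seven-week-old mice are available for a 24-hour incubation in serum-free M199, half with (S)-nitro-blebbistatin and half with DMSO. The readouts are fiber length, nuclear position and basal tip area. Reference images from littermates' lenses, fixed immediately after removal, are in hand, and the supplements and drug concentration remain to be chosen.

Each image of a cultured fiber records its age, its growth factor supply, the intended inhibition and any drug injury. Isolating the inhibition means controlling the other three.

Age determines the starting shape. The youngest fibers have smooth hexagonal bases, while slightly older ones extend lamellipodia posteriorly. Therefore, align images at the equatorial fulcrum and compare corresponding zones.

FGF2 then shifts that shape in both groups. Its absence brings extra protrusions and stress fibers, whereas just 5–25 ng/mL suppresses protrusions excessively and compresses the tips. Subtracting the DMSO group cannot recover a drug response that this compression has masked. The medium must therefore preserve the starting shape, which takes **about 1 ng/mL FGF2**, a hundredth of the explant differentiation dose. Support for that figure is largely visual. If controls differ from the littermate images, choose the closest match among 0, 0.5, 1 and 5 ng/mL.

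Injury remains. The customary 50 µM leaves fibers looking abnormal, so begin nitro-blebbistatin at 40 µM and confirm tolerance, matching DMSO at 0.2% or less. Shorter fibers with apically displaced nuclei then indicate actomyosin inhibition.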